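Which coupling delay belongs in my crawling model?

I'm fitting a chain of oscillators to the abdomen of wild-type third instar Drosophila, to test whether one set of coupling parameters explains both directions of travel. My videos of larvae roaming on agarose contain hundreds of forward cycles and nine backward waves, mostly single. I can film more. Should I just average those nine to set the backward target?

That average could make onset transients and noise look like direction-specific coupling, because lone waves provide no steady period for converting delay into phase.

Record new larvae wearing one dental floss filament knotted around the thorax, snug enough to indent it. Left on, it elicits 3–10 successive backward waves. Fit your model to abdominal phases from straight bouts, expecting roughly 0.1 cycle per segment, much as in the isolated nervous system. Validation is sparse, so test the tension and check consistency between animals. Don't treat the induced period as the spontaneous one.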